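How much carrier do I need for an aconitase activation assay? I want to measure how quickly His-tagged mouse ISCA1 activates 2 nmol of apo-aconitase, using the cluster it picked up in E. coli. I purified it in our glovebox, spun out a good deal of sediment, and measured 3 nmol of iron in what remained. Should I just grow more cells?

You need at least 8 nmol of cluster iron, but reconsider the glovebox first. Mouse ISCA1 can precipitate anaerobically yet stay soluble and loaded in air, although ISCA2 purifies well anaerobically. Labs' results are mixed, so check by purifying half a pellet each way in identical buffers.

Compare UV-visible spectra first, since air can alter a cluster without removing it. If they match, choose whichever recovers more soluble, loaded protein. If they differ, stay anaerobic. If only air works, verify cluster type independently by whole-cell Mössbauer spectroscopy. Regardless, run the activation anaerobically with DTT.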